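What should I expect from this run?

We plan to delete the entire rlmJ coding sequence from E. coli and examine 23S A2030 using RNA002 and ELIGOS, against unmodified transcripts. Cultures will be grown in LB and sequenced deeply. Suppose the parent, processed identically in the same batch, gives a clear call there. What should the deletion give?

Residual enzyme is no concern, since the whole coding sequence will be gone. You will be interpreting a vanished signal, which goes wrong if the method couldn't see that particular target to begin with. That can happen with the other 23S m6A, at A1618, which is normally missed even in wild type, for unknown reasons. Experience varies among labs, so each site needs checking locally.

Your parent's call is that check, at the very position you care about. Expect the deletion to lose the A2030 call, with its error rate falling to about that of the unmodified transcript. Run the comparison as planned, and read that outcome as supporting loss of RlmJ methylation.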